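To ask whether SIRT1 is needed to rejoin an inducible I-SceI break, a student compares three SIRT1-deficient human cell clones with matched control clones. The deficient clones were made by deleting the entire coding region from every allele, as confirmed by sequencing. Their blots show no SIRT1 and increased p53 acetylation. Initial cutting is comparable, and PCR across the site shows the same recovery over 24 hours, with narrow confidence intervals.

**1. When can a convincing blot give a false impression that a repair protein is unnecessary?**

This happens when cells still make some of the protein, as they do after siRNA. A single break may need very few molecules, so a small pool can supply it even while global substrates respond. Unchanged repair then means little until ChIP has followed occupancy and a local activity mark throughout repair.

**2. Does that concern apply to these clones?**

It does not. Every copy of the coding region is gone, so there is no remaining SIRT1 to gather at the break, early or late. She can interpret her repair data without a ChIP time course to establish its absence.

**3. How should she analyze and report the result?**

She should compare the recovery curves in the usual way, treating clones as biological replicates and giving the difference with its confidence interval. She can conclude that SIRT1 is not required for rejoining at this site in these cells. The conclusion covers rejoining, and other outcomes, such as silencing near the break, need their own measurements.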